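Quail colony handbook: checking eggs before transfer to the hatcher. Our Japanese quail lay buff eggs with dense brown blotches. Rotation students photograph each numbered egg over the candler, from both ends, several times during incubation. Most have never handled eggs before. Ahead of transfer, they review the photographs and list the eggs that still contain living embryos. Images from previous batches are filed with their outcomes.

1. Find when the air-cell edge becomes crisp in archived eggs that hatched, and keep references for each age. Before that age, haziness proves nothing.

2. Judge chiefly by that edge in the blunt-end picture. Enter "alive" if it is crisp and smooth, "not alive" if it is hazy, and "unreadable" if the picture is bad. The edge fades as contents decay, and infertile eggs also lack a crisp one.

3. Never fail an egg for lacking veins. Blotches can mask veins and blood rings, so the familiar chicken rule can condemn healthy embryos.

4. Settle close calls from the pointed end. A clearly outlined, evenly dark shadow favors life. Ignore size alone, because decayed yolk also casts a large shadow.

5. Before working alone, score unfamiliar archive pictures blind, and count your errors separately for living and dead embryos. This cue has limited support, drawn from another species, so it needs checking in quail.

6. Have an experienced keeper recandle every proposed discard for halted growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting. Some photograph calls will be wrong.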